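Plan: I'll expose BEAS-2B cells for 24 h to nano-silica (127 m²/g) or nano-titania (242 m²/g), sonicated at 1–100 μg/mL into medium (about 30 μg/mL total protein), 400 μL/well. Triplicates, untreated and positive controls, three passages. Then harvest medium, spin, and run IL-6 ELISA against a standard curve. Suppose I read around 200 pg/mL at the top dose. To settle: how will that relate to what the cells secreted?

Your ELISA sees only the IL-6 left in solution after the spin, so it is worth comparing the particle surface with the protein available to cover it. At the top dose, each well holds 40 μg of particles, giving about 50 cm² of silica or 100 cm² of titania. At roughly 0.2 to 0.4 μg/cm² for a protein monolayer, they could bind 10 to 20 μg and 20 to 40 μg respectively. Your medium supplies only 12 μg per well, so the blocking protein can run out before the surface is covered. Medium with 10% serum would supply over a hundred times more.

By comparison, 200 pg/mL is just 80 pg of IL-6 per well, over a hundred thousand times below that capacity. Agglomeration will hide some surface and the cells will add some protein, but neither is likely to provide a comfortable excess. IL-6 is released over many hours close to settling particles, and whatever binds stays on the cell layer or leaves with the pellet. At 1 μg/mL, protein exceeds capacity by roughly thirtyfold or more, so the loss should grow with dose and could flatten or reverse a rising response. Your standards and particle-free controls would look normal throughout.

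The 200 pg/mL will therefore probably underestimate secretion, possibly severalfold, and by different amounts for the two materials, so it cannot safely rank them. The actual factor depends on affinity and needs measuring. Incubate known IL-6 concentrations, say 100 to 2,000 pg/mL, with each particle dose in the same medium without cells for 24 hours at 37 °C, then spin and assay beside particle-free samples. Spiking the supernatant after the spin would miss the loss. Measure IL-6 mRNA as an independent check on the cells. Adding albumin or serum may improve recovery, but it also changes the particle surface your cells encounter.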